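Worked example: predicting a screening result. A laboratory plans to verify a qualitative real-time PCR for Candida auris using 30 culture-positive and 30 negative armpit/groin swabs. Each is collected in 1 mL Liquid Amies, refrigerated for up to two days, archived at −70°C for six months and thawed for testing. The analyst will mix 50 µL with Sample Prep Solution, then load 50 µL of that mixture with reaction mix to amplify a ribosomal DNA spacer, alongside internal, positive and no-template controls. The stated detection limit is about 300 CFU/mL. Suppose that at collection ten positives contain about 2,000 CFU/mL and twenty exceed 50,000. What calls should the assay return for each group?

First compare each group with the detection limit. The weaker positives, at 2,000 CFU/mL, are roughly seven times above it, and the stronger ones are more than 160 times above it. The limit refers to the original specimen, so it already accounts for dilution during preparation.

Could storage degrade enough DNA to lose the weaker group? About 85% of the target would have to disappear just to bring them down to the limit. Yeast DNA is protected within sturdy cells during two days of refrigeration, and degradation is negligible over six months at −70°C. A single thaw may reduce viability, but PCR also detects DNA from dead cells. A loss that large is therefore implausible.

With valid controls, the assay should call all twenty strong specimens and all ten weaker specimens positive, with the weaker group crossing threshold roughly five or more cycles later. The thirty negative specimens should be called negative, with their internal controls amplifying normally.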